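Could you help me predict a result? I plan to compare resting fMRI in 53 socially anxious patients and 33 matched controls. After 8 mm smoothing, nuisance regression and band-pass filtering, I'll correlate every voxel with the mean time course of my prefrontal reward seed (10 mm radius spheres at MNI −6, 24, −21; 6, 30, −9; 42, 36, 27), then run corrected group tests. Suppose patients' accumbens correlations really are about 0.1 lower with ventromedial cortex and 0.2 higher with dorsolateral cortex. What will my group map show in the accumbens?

With real differences in both connections, you might expect an accumbens cluster, perhaps favouring patients because the dorsolateral effect is larger.

However, your seed averages three spheres into one time course. The first two are ventromedial and the third is right dorsolateral, so the ventromedial signal gets about twice the weight. The accumbens' covariance with that average is the average of its covariances with the three parts. With similar signal amplitudes, the group difference is therefore roughly proportional to (−0.1 − 0.1 + 0.2)/3, which is zero. Unequal amplitudes, or ventromedial voxels lost to dropout, could leave a remainder, but its sign would depend on that weighting and it would probably be too small to survive correction.

Your map will most likely show little or nothing in the accumbens, even though both effects are real. Run the ventromedial pair and the dorsolateral sphere as separate seeds, correcting for both comparisons, and test the group-by-seed interaction. That preserves the opposing effects, with the dorsolateral increase being the easier one to detect.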